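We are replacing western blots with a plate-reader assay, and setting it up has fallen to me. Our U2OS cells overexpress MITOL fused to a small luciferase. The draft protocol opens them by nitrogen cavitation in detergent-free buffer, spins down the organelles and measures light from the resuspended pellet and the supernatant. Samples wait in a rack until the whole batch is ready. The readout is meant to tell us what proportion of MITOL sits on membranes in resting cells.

Tagged MITOL can come off mitochondria while cells are being fractionated, even though it crosses the membrane four times. A luminometer will count that released protein as cytosolic just as a blot would. The loss can be substantial and has no established size, so I cannot subtract a standard background.

One explanation is that the ATPase p97/VCP keeps extracting MITOL after the cells open. That makes the buffer and the wait in the rack my first concerns. My revised protocol runs as follows.

1. Put NMS-873, which inhibits p97, into the cavitation buffer at an initial 10 µM. Protease inhibitors are no substitute. Leave it out of the culture medium, where it would interfere with real movement of MITOL.
2. Prepare a matching suspension with solvent alone. Keep both on ice and process them promptly.
3. Clear the nuclei. Centrifuge at 3,000 × g to obtain the mitochondria-rich P1, then centrifuge the liquid at 100,000 × g to obtain the peroxisome-rich P2 and the soluble S.
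4. Read equal cell equivalents of input, P1, P2 and S in the same final buffer, within the instrument's linear range. During setup, also blot for MITOL, TOM20, PMP70 and LDH. P1 will include peroxisomes, while P2 should contain almost no mitochondria.
5. Verify that P1 + P2 + S recovers the input. Report S/(P1 + P2 + S) as the released share and P2/(P1 + P2) as the peroxisome-rich share of pelleted signal.

If NMS-873 reduces the released share, some of the soluble signal probably arose after cavitation. Otherwise, I will try other concentrations and deliberately leave aliquots standing to see whether S rises. Good marker separation would not clear the assay, since TOM20 can remain in a membrane that MITOL has left.

Neither the mechanism nor the drug's benefit apart from the sequential spins is established. I want images of intact cells, preferably with MITOL tagged at its own locus, before we treat light from a well as a location.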